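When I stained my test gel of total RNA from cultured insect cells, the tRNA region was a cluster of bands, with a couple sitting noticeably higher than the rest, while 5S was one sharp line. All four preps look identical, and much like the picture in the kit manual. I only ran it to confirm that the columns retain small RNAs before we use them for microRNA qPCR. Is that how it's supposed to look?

Yes, that is how it should look. tRNAs are a mixed population, mostly about 72 to 78 nucleotides long, so they form a cluster. The higher bands are most likely the leucine and serine tRNAs, whose long variable arms bring them to roughly 82 to 90 nucleotides. 5S rRNA is essentially one species of about 120 nucleotides, so it gives a single line. Sharp bands and four matching preps suggest intact RNA and consistent extraction.

The gel shows that your columns retain tRNA-sized RNA. MicroRNAs, at about 22 nucleotides, are usually too scarce to see by staining and are lost more easily, so I would go ahead with the qPCR and build the last check into the first run:

1. Make sure you are following the kit's microRNA-retaining protocol, since recovery depends on the higher alcohol concentration at the binding step.
2. Run an abundant insect microRNA, such as bantam or miR-184, after checking that the assay matches your species. About 10 ng of total RNA per reverse transcription is usual for stem-loop assays. Include no-RT and no-template controls.
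3. For future preps, add a fixed amount of a synthetic spike-in such as cel-miR-39 after the lysis buffer, which protects it from RNases. Values within about one cycle across preps indicate consistent recovery. You will still need a stable endogenous reference for normalization.

If these are Drosophila cells, a strong band at 30 nucleotides is the normal 2S rRNA, and a useful sign that the columns retain RNA close to microRNA size.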